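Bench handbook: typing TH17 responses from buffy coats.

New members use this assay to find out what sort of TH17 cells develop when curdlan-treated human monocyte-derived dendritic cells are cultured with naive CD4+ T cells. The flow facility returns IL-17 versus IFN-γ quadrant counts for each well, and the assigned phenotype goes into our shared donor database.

1. Stimulate each donor's dendritic cells for 48 h and, separately, 3 h before the five-day co-culture. TGF-β activation takes many hours, so early mixing alone can invert the apparent phenotype.
2. Give additional 3 h wells 20 ng/ml active TGF-β1. This tests whether its absence is what permits IFN-γ production.
3. Calculate double positives over total IL-17+ cells, because totals can conceal the switch. Expect a majority with brief priming and a minority with long priming or supplementation.
4. Enter the priming duration beside every phenotype, since the stimulus alone does not determine it.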